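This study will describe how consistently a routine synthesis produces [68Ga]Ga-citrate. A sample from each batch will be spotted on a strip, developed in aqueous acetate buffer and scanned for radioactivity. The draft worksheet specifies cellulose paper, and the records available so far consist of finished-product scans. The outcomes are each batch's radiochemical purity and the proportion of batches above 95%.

Use iTLC-SG in place of cellulose for all purity measurements. In aqueous acetate, paper can spread free gallium into peaks around Rf 0.2 and 0.95. The latter coincides with product, inflating purity by the free gallium percentage multiplied by the fraction that migrates. Product scans cannot expose this, so existing paper results will be excluded from both outcomes.

The mobile phase will contain 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid in 100 mL water. Because evidence across laboratories is mixed, analysts must first run separate eluate and product controls. Testing may begin once eluate gives one peak around 0.1 and leaves the product region, around 0.9, empty.

Strips will be developed over 8–10 cm and divided at the baseline between the control peaks. After background and decay correction, purity will equal 100 × product counts / total counts.

A companion iTLC-SG strip in acid-citrate-dextrose solution A will give colloid as the percentage remaining at the origin. This will be reported separately, without further subtraction from purity.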